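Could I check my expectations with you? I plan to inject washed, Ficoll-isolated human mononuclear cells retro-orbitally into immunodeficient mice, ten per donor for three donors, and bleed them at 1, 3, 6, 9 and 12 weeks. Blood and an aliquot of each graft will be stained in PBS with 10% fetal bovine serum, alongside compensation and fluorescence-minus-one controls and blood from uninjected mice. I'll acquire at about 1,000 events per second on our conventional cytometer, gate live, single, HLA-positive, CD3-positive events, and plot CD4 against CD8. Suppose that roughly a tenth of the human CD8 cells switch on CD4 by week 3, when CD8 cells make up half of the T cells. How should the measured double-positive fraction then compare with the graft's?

Let's follow one CD8 cell. It leaves the Ficoll washed, enters the circulation, meets mouse antigens and divides, and by week 3 we suppose it is making its own CD4. We then bleed it into a tube, where it waits, is stained and is spun. Does it still look double-positive? Surface CD4 is fairly stable over ordinary handling, and nothing here supplies the strong stimulus that would drive rapid internalisation. With prompt processing and cold staining, it should arrive much as it left the mouse.

Now suppose our cell has stayed CD8-only but reaches the laser beside a CD4 cell. Could such pairs fake the result? They would have to make up several percent of gated T cells. At 1,000 events per second and a window of roughly 10 microseconds, only about 1% of events overlap. Many partners will be mouse cells or the same subset, and our singlet gate removes most remaining pairs. Activated cells are stickier, but true conjugates also mostly fail that gate, so we'd expect a residue well below one percentage point.

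We should therefore see a clear rise over the graft. A tenth of a half gives about 5% of human T cells newly double-positive at week 3. The graft will probably show roughly 1–3%, so we'd measure around 5–8%, depending on how well those original double-positives persist. Comparing each mouse with its own donor's graft should show that increase as real co-expression.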